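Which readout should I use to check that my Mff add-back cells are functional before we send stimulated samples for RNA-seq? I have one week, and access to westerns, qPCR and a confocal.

Use qPCR for interferon beta after the same stimulation you plan to sequence, because it tests the response you need rescued. Back it up with a blot for total and phosphorylated Mff and a quick look at morphology. In fibroblasts at least, stably expressed wild-type Mff can become heavily phosphorylated at its AMPK site (S146, depending on isoform), which favours fission but inhibits MAVS signalling.

1. On days 1 and 2, plate parental, knockout (ideally with empty vector) and add-back cells at matched density, well fed and without selection drug. Blot for Mff and phospho-Mff, aiming for roughly parental levels of both.
2. On days 2 to 4, run three independent stimulations with mock controls. For transfected poly(I:C), 0.5 to 1 µg/ml for 6 hours is a reasonable start. Fix unstimulated coverslips alongside.
3. On day 5, measure Ifnb1, Ifit1 and two stable reference genes. Look for a clear knockout defect that moves back towards parental in the add-back. Compare normalised stimulated levels, since near-zero baselines make fold induction unreliable.
4. On day 6, score TOM20 staining blind in about 50 cells per line. The elongated knockout network should return towards parental, without wholesale fragmentation.

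If the first blot shows a high ratio of phosphorylated to total Mff, include knockout cells transiently transfected with wild-type Mff or empty vector about 24 hours before stimulation. A stable non-phosphorylatable S146A line is a later option, though it largely escapes AMPK control.

If the qPCR is ambiguous, blot for phospho-IRF3 at 2 to 4 hours as a more direct signalling readout. If only morphology recovers, check Mff phosphorylation, dose, isoform and transfection efficiency before submitting, as restored fission alone doesn't establish restored signalling.

Freeze an aliquot of each DNase-treated RNA preparation, so that you can sequence the very samples you validated.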